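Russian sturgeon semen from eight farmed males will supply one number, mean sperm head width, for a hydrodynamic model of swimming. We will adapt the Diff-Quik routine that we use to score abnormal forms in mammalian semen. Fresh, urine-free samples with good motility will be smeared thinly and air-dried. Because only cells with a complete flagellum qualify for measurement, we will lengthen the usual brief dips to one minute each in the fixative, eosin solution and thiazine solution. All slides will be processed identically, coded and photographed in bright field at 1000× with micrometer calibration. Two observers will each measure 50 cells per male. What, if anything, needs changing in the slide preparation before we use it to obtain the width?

The sampling appears adequate for a mean, with eight males, coded slides and two observers. Fresh, urine-free semen limits premature activation and osmotic damage. Longer dips should make the flagellum easier to see, and requiring a complete one is a reasonable way to exclude broken cells. Optical resolution of about 0.25 µm is appreciable against a head only one or two micrometres wide, but that limits precision at the edges whichever preparation is chosen.

The harder issue is whether the object on the slide retains the width of the swimming cell. Air-drying removes water and can flatten the head against the glass, alcohol fixation dehydrates it and extracts membrane lipid, and the aqueous dyes then rehydrate a permeabilized structure. These steps can shrink or broaden it, and nothing ensures that their effects cancel. Restoring the brief dips would leave the drying and fixation in place.

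Success in scoring mammalian abnormalities offers little reassurance, because that task tolerates a consistent change in size and sturgeon heads differ in structure. Identical processing would help a comparison between groups, but here one absolute dimension enters a physical model. A shift of just 0.2 µm in a 1.5 µm head would alter width by 13% and cross-sectional area by about a quarter. Both observers could agree closely on that biased value, and micrometer calibration would not expose it. The actual distortion is unknown, so no correction factor can be assumed.

I would therefore replace the dried, stained smears with wet mounts of unfixed sperm, kept immotile by dilution in their own seminal plasma and photographed promptly by oil-immersion phase contrast or differential interference contrast. Support the coverslip so that it cannot compress the heads, and retain the planned sampling, coding and calibration.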